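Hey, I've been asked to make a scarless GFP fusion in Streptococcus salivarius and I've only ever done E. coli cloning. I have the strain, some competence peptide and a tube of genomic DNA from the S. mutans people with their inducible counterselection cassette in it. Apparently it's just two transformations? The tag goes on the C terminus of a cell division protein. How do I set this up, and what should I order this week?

Yes, it's two transformations, both with linear PCR products, provided the cassette kills in your strain. First, insert the cassette just after your gene's stop codon, selecting for its antibiotic marker. Then replace it with linker and GFP, removing that stop, and select on the inducer, which kills cells retaining the cassette. Each construct needs about 1 kb of homology on each side. Preserve the downstream gene's ribosome binding site, as division genes often sit in operons.

This week, get the cassette map and induction conditions, and sequence the cassette, since one repressor residue can decide whether it works outside S. mutans. If it's xylose-inducible fst-sm, start with XylR(A7T), as XylR(A7S) can fail completely in other streptococci. Neither is guaranteed in S. salivarius, so request both.

Check that your peptide is S. salivarius XIP (ComS), since S. mutans peptides won't substitute. Order codon-optimised monomeric superfolder GFP with a flexible linker of about ten residues, arm and cassette primers with 30-base overlaps, external checking primers, high-fidelity polymerase, assembly mix, antibiotic, inducer and chemically defined medium.

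For a first try, add 1 µM peptide and a few hundred nanograms of DNA to 300 µL of dilute culture in defined medium. Incubate for three hours at 37 °C and plate dilutions alongside a no-DNA control.

Before round two, plate dilutions of several intermediate clones with and without inducer, looking for at least three logs of killing and normal uninduced growth. If killing is weak, change the variant or try pheS counterselection. Afterwards, screen for antibiotic sensitivity, sequence the locus, and compare growth and cell shape with the parent. Some division proteins, notably FtsZ, tolerate C-terminal tags poorly, so keep a tagged second copy as your fallback.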